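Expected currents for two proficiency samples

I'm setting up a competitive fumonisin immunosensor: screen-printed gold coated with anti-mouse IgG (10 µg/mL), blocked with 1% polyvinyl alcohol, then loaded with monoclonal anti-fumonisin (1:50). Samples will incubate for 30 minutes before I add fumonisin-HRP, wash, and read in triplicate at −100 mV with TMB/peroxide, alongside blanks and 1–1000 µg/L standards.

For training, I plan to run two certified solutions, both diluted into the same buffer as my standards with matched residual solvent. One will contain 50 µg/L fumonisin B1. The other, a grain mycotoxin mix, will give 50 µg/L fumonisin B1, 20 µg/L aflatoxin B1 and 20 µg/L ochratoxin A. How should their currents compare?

Let's start with what sets the current. Fumonisin occupies antibody sites, fumonisin-HRP binds those left over, and we measure the reduction of the TMB that the retained enzyme oxidises. More fumonisin means a smaller cathodic current. Both solutions contain 50 µg/L fumonisin B1 in matched buffer and solvent, so any difference must come from the two extra toxins.

Could they occupy the antibody? Fumonisin B1 is a long, flexible aminopolyol with two tricarballylic acid side chains, whereas aflatoxin B1 and ochratoxin A are compact aromatic compounds. We have about 69 nM fumonisin against 64 nM aflatoxin and 50 nM ochratoxin. To shift the apparent concentration by even 10%, they would need roughly 6% cross-reactivity each. That is very unlikely for a monoclonal against such a different structure. We would expect cross-reaction from relatives such as fumonisins B2 and B3, but neither is listed in this mix.

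Could they affect the enzyme or electrode instead? They are present at only tens of nanomolar, and we wash before adding substrate. Neither should foul the blocked surface appreciably or supply a meaningful current at −100 mV.

So we should expect the same current from both samples, within ordinary electrode-to-electrode scatter. Both should match the 50 µg/L point on the calibration curve, with a smaller cathodic current than the zero-fumonisin standard, and both should read back as about 50 µg/L fumonisin B1.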